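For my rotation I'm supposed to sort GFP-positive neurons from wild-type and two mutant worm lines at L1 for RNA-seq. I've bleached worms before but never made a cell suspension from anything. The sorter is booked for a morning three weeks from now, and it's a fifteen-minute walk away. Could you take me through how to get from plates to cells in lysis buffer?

Use SDS-DTT followed by pronase, and rehearse next week with all three strains, including a short sorter test. Even normal-looking strains can digest at very different rates, and an occasional one barely opens.

Start expanding now, aiming for a few hundred thousand L1s per strain, plus nonfluorescent N2 for gating. Bleach the day before and hatch overnight in M9 without food.

Allow two hours that morning. Wash and pellet the larvae, then add 200 µl of freshly thawed SDS-DTT (0.25% SDS, 200 mM DTT, 20 mM HEPES pH 8, 3% sucrose) for two minutes only, as longer kills cells. Immediately wash five times in egg buffer (about 340 mOsm). Add 100 µl of fresh 15 mg/ml pronase at room temperature and pipette repeatedly, checking drops from each tube every few minutes until most of its larvae have fragmented. One strain may take 10 minutes and another 30. Record each time, since longer digestion could affect expression. If they stay intact, try fresh SDS-DTT and harder pipetting, then an independently made line.

Stop each tube when ready with cold L-15 containing 10% FBS, spin at about 500 g for five minutes at 4°C, and wash. Resuspend in cold egg buffer, pass through a 5 µm filter and add DAPI. The walk is fine on ice.

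Sort GFP-positive, DAPI-negative singlets, using N2 to exclude gut autofluorescence. Aim for at least 10,000 cells directly into TRIzol LS, keeping three volumes per volume of sample, then mix and freeze on dry ice. For lower yields, use a low-input kit's lysis buffer.

Book more mornings now, since you need at least three independent replicates, each including all three genotypes.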